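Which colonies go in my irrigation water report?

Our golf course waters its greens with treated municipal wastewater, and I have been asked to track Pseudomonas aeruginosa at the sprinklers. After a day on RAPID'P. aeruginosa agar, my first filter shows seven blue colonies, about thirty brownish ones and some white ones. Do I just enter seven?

Filters from wastewater collect many species, including some that grow on the membrane but fail on bare agar. Most purely blue or green colonies are other organisms, while most real P. aeruginosa look brownish, so seven would mislead.

Restreak all blue, green and brown colonies directly on the same medium, incubate at 41.5 °C for 21 ± 3 hours, and count those regrowing in these colours. Roughly a quarter should drop out, while almost all P. aeruginosa survive. Supporting evidence is limited, so check some of your isolates by MALDI-TOF.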